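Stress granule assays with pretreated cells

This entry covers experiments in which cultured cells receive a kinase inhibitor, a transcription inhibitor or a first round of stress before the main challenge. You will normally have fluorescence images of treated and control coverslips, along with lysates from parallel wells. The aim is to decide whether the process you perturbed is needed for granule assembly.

The customary reading assigns any granule loss to the treatment's known target, but this overlooks movement of nuclear proteins. An hour of 5 μM C16, a PKR inhibitor, can all but eliminate granules induced by arsenite, an HRI activator, while eIF2α remains fully phosphorylated. C16, actinomycin D and recent arsenite recovery all raise cytoplasmic HuR and TIA-1, which may soak up mRNA that would otherwise condense.

1. Always image HuR after pretreatment, both with and without the challenge. Record mean nuclear over mean cytoplasmic intensity for individual cells. A decrease from vehicle is your main warning of relocation.

2. Detect granules through endogenous YB-1, because HuR and TIA-1 backgrounds vary and excess YB-1 prevents assembly. Subtract surrounding cytoplasmic intensity from mean granule intensity, then multiply by total granule area.

3. Titrate concentration and exposure time, and graph granule signal against the HuR ratio. Choose conditions that inhibit the target while sparing HuR, or use genetic depletion, so that the two effects are separated.

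4. Assay eIF2α phosphorylation. If it survives while granules disappear, the obstacle is downstream or in another pathway.

5. Substitute 2.5 μg/ml puromycin plus 10 μM VER-155008 to check that suppression extends beyond one trigger. Rinse out the inhibitor under continued stress to test reversibility. Allow about an hour for nuclear HuR and granules to reappear after C16.

6. Remove nuclei to test their contribution. After one hour in 1 μM cytochalasin D, centrifuge coverslips inverted for 25 minutes at 8,000 × g and 34°C. Wash and let cells recover for one hour. Enucleated and intact neighbors both normally assemble granules, but actinomycin D blocks only the intact ones. The equivalent is unproven for C16.

Report relocation as a correlate, since support comes from one cell line and C16 may also affect RNA-binding protein phosphorylation. Test lower doses yourself. Cycloheximide works differently, by trapping polysomes.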